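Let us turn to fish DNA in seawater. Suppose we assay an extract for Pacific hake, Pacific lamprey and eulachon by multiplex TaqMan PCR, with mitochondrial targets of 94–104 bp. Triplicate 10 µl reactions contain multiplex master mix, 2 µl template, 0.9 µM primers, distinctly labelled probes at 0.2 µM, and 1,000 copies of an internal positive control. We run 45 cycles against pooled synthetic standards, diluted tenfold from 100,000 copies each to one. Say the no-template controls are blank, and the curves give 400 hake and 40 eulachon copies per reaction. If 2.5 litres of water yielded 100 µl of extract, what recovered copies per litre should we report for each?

Let's follow one mitochondrial fragment from the sea to the tube. While it waits in the bottle, nucleases may cut it, and during filtration and extraction it may be left behind. Those losses could be substantial, although a target of about 100 bp survives fragmentation well. They would matter if we claimed the true seawater concentration, but we are reporting recovered copies, so they need no correction.

Once in the reaction, our fragment shares polymerase and nucleotides with the other targets. Could hake crowd out eulachon? A tenfold excess is only about 3.3 cycles' head start, and the 1,000 control copies lead by under five. With separate primers and a multiplex mix, eulachon should cross threshold before reagents become limiting. Our fragment might also meet co-extracted inhibitors, but these would show as a delayed internal control, and nothing given suggests that. Both readings sit well within the standards, clear of the erratic single-copy end.

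So we can scale directly. Each reaction samples 2 µl of 100 µl, so we multiply by 50 and divide by 2.5 litres, a factor of 20 overall. We report 8,000 recovered copies per litre for hake and 800 for eulachon.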